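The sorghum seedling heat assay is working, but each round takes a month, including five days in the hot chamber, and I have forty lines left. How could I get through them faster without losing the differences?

I'd overlap the rounds and leave the heat treatment alone, since you know it separates your lines. The chamber is only occupied for five days of each month, so sow a batch every week and have one growing, one heating and others recovering. At ten lines per batch, all forty would be finished in about seven weeks instead of four months, provided you have the space to raise and recover them.

Next, fit more lines into each batch. Use small, deep cells with 12 to 16 seedlings per line, split across three or four trays in randomised positions. That will pick out large differences, and you can then retest the best and worst five or so with 30 to 50 seedlings each. Twenty lines per batch would finish the first pass in about five weeks. Small cells dry quickly, though, so keep watering uniform and try the format on known lines first.

Include the same tolerant and sensitive checks in every tray, and compare lines against those so that weekly variation doesn't pass for genetics. Pregerminate about 30% extra seed and plant only evenly sprouted ones, which saves resowing and reduces differences due to size.

You may also be able to trim recovery. Photograph the next batch at three, five and seven days after heating, scoring new leaf growth and green area, and compare with your usual final score. If the ranking has settled by day five or seven, stop there in future. If you have a fluorometer, Fv/Fm after 30 minutes in the dark may give an earlier reading, but check that it predicts your final scores.

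Only try a shorter, hotter treatment if chamber time remains the limit. Pilot one, two and three days at 2 to 3°C above your present setting on four to six lines you've already ranked. An acute shock can favour different lines, so with only forty left, validating it may cost more time than it saves.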